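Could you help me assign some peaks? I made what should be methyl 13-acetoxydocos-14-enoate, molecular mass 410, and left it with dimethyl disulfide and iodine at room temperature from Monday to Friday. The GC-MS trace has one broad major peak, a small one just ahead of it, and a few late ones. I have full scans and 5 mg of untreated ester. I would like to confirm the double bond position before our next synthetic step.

Start with mass 398. An ordinary adduct would weigh 504, but your acetate is allylic, so it mostly trades acetate for a methylthio group and keeps a double bond. Even after four days, expect roughly 60% of these thioethers and only a quarter tris(methylthio) products, at 492.

The groups flanking your three-carbon allylic unit should weigh 99 and 213. Add 86 to each and extract m/z 185 and 299. Both should appear, because sulfur lands at either end of the unit. Step through the broad peak scan by scan, and label it a mixture if the isomers overlap. If the small earlier peak has the same spectrum, it probably contains cis forms. For the late peaks, add 60 instead, and check m/z 159 and 273 for tris products.

These ions would place the unit at C13 to C15, but cannot show where the double bond began. Hydrogenate some untreated ester over Adams' catalyst and locate the acetoxy group by alpha cleavage. Oxygen at C13 then confirms the 14,15 double bond.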